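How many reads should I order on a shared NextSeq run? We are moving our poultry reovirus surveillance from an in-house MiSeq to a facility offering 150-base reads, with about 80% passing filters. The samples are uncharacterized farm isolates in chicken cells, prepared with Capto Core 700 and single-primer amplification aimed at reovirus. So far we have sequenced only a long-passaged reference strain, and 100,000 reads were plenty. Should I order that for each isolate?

That order would probably leave you with incomplete genomes. Laboratory-adapted strains can give mostly viral reads with your preparation, while farm isolates typically give a few percent. Bulky host RNA appears to escape the resin and then gets amplified too. Changing sequencers does nothing to that mixture.

The biggest saving comes from adding rRNA depletion between extraction and reverse transcription. Anneal DNA probes to chicken 18S, 28S and mitochondrial RNAs, cut the hybrids with RNase H, clear the probes with DNase I, and bead-purify. Together with the resin, this usually makes more than half the reads viral.

Then divide the bases you need (200× across 23,500 bases) by read length, pass rate and viral fraction. For you, that is 4,700,000 / (150 × 0.8 × viral fraction). It comes to about 2 million reads at 2%, 390,000 at 10%, and 78,000 at 50%.

Deplete, and order around 450,000 each to allow for uneven pooling. These shares rest on few isolates, so measure your own by mapping the first batch before ordering less.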